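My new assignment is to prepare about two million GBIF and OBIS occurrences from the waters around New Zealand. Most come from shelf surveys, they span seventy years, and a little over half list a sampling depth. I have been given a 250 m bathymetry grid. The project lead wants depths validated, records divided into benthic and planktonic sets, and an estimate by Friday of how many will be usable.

These records begin on ships, where someone logs a position and depth that are then copied to every species in the haul. The grid is made separately and gives one value for a whole patch of seabed. A good bottom sample can thus appear buried, taking its entire species list with it. That explanation is plausible, though untested.

If I delete everything beneath its pixel, I should expect to lose about half the records with depths, mainly on the shelf. Only around a twentieth of the remainder might be benthic. Guessing from symmetric errors could badly understate the loss, so here is my plan.

1. I'll divide the region at 500 m and exclude records reported deeper than that but located on the shallow side. This should remove under one percent. I'll report it separately from the pixel check so that gross contradictions aren't confused with small mismatches.

2. I'll assign records lacking depth to zones by position, mark them, and keep them for coverage and richness.

3. For the others, I'll calculate d = sampling depth − seafloor depth, both positive downward, and set t from reported depth accuracy. Planktonic means d < −t, benthic means |d| ≤ t, and d > t earns a flag. Flagged rows are retained but left out of both sets. Coastal points without pixels get their own count.

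4. I'll run a random sample before Friday and base my estimate on that, since results from other labs are mixed.

5. I'll map the flags and tabulate them by source, station, decade, and zone. Small offsets suggest grid resolution, while large or constant ones suggest metadata trouble.

6. I'll report counts at several values of t, without promising that widening it rescues most rows. Finally, I'll see where known bottom dwellers fall, because these labels describe only position.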